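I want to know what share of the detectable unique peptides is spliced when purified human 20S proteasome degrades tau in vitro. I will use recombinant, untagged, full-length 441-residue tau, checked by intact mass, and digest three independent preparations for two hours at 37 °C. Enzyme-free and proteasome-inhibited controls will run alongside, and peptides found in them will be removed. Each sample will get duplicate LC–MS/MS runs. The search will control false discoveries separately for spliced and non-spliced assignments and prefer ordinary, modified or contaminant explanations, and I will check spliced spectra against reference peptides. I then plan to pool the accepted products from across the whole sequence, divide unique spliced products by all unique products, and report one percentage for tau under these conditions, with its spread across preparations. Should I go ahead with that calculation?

At 441 residues, tau offers vastly more possible splice products than a short synthetic substrate would, so chance matches are the obvious way to inflate the numerator. A shared false discovery threshold would let the confident ordinary peptides hide those errors. But I am controlling the two classes separately, giving simpler explanations priority and checking against reference spectra, so that is covered.

A whole protein also has to enter the 20S without an unfoldase. With a folded substrate I might be sampling only a damaged minority, but tau is intrinsically disordered and should enter unaided. There is no tag to supply unexpected junctions, and intact mass argues against a major sequence variant. Fragments carried over from expression, or made by a contaminating protease, should appear in the controls and be removed.

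The four microtubule-binding repeats deserve more thought. Their similarity means that an ordinary peptide from one could resemble a spliced product of another. Since I search the whole sequence and prefer the contiguous explanation, it will be called ordinary. That may lose a few real splices, but those are undetectable by sequence anyway. Other spliced peptides could have several possible origins, and I cannot tell whether their halves came from one tau molecule or two. That would matter for mapping junctions or assigning a mechanism. Here each unique sequence counts once, wherever it came from.

Pooling will average over acidic, proline-rich and repeat regions that probably differ in both splicing and ionisation. Yet a figure for the whole protein is what I am after. Likewise, counting unique products gives a rare peptide the same weight as an abundant one, which would mislead about molar yield but is right for a share of detectable sequences. The share could change with digestion time as products re-enter the proteasome, but I am only claiming it for two hours under these conditions. Duplicate runs reduce sampling noise, and the three preparations show how well the result repeats.

I am confident the calculation matches the question. I will go ahead and report the pooled percentage with its spread across preparations.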